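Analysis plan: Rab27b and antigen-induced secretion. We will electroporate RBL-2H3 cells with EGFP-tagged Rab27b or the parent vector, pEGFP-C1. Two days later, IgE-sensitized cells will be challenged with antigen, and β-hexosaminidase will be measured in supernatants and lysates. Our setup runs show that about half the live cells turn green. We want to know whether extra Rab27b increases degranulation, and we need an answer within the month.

Treat both groups with 0.6 mg/ml G418 from 24 to 48 hours after electroporation, following a day of drug-free recovery. Both plasmids carry mammalian neomycin resistance. Although stable lines take a week or more to select, this single day can raise the expressing fraction from about half to nearly 90%. Without it, untransfected cells secrete into the same supernatant and roughly halve the apparent effect, so a real increase could be missed.

We will electroporate at least twice the usual number of cells to cover losses. At 48 hours, we will wash off dead cells, replate equal numbers of viable survivors and sensitize them. The outcome is supernatant activity divided by supernatant plus lysate activity, compared between Rab27b and identically selected vector controls. Each construct also gets unstimulated wells.

Evidence for such fast enrichment comes from one laboratory, so we will first compare green fractions with and without G418 by flow cytometry. Selected controls must respond to antigen and keep spontaneous release low, typically below 3%. We will accept a negative result only if the known enhancer Munc13-4 increases release.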